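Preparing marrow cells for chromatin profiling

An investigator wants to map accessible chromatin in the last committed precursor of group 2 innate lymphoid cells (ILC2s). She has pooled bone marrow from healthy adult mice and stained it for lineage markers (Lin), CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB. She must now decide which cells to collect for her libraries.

She should collect live Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ singlets, accepting any level of α4β7. This integrin declines as IL17RB appears, so the customary α4β7⁺ progenitor gate would leave her libraries with only a small remnant of the intended population. Choosing IL18Rα-negative cells would also miss the target, because that receptor persists through commitment and disappears only after ST2 is expressed. Evidence for this stage order is still limited, so she should culture a spare portion and check that it yields mostly ILC2s.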